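Needles can grow in a suspension of drug nanocrystals while its average particle size hardly moves, probably fed by fine particles dissolving. Light scattering reports the prevailing small crystals and can miss the sparse needles, so it takes microscopy to find them.

I also read about an illusion in which a brushed rubber hand feels like one's own. A wrong-sided hand weakens ownership but largely spares the duplicated touch, so averaging those ratings blurs the difference. In both, something steady conceals something changing.

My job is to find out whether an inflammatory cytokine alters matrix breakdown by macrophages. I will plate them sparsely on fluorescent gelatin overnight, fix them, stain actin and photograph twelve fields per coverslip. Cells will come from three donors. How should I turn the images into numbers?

My fields could likewise hold two responses, with the quieter diluting the livelier. Digestion beneath macrophages might stay put like the touch rating while digestion between them shifts like ownership, making a total look unimpressive.

In melanoma cells, distant degradation can change much more than local, probably through vesicle-borne protease. For macrophages that is only a suspicion, so I'll check whether spots outside an actin mask exceed those on an unseeded coverslip. If so, I'll report them per cell-free area, separately from underlying spots per degrading cell, at matched density and time. Macrophages crawl, so I'll also track both groups on this gelatin to see whether extra travel could explain extra spots.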